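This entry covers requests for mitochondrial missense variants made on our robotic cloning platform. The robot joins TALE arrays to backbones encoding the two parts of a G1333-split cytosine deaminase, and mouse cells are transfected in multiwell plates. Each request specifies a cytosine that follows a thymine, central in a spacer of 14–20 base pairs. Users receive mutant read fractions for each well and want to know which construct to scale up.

Each well's mutant fraction arises when two deaminase halves meet on the DNA and act preferentially on one strand. Their placement influences that preference, so a fixed robot layout will handicap some requests.

1. Record which strand carries the cytosine, because this determines the backbones.
2. Assign G1333-C to the TALE recognizing the other strand, and G1333-N to its partner. A light-strand cytosine needs G1333-C on the heavy-strand TALE, and a heavy-strand cytosine needs the reverse. This favours editing of the intended strand.
3. Include a reciprocal well and sequence sorted cells at one week, since the rule comes from just one mouse line.
4. Sequence whole mtDNA for four TALE pairings in the winning orientation. Penalize off-target sites above 5%, because active pairs are often less precise.
5. Divide mean non-target C-to-T frequency by the untreated value to expose diffuse damage.
6. If the ratio is high, add a 3′ hammerhead ribozyme, T2A linkage or both, because lower expression can restore roughly background levels. Remeasure the intended edit, which may decline.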